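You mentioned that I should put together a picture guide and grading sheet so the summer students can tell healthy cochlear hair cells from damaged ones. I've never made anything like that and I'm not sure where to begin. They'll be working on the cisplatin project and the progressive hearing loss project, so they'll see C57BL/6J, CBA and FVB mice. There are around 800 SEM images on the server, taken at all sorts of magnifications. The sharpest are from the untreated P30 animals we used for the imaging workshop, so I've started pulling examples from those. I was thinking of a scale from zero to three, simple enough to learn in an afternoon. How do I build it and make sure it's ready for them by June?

Build it from images like those they'll score. The P30 examples alone could teach them to call normal age or strain differences damage, so include untreated controls for each strain, age and cochlear turn. C57BL/6J mice lose basal hair cells in adulthood even without cisplatin. In healthy FVB/NJ mice, the inner hair cell's flat top, the cuticular plate, can enlarge and develop a small knob by about four months. If your controls confirm this, picture it as normal for that age.

1. This week, start sorting images by strain, age, treatment, turn and magnification, leaving time to fill gaps. Choose one overview magnification, around 2,000×, and one for bundles, around 10,000×.

2. Define grades per cell: 0 is an intact bundle, 1 is mild disarray or a few missing stereocilia, 2 is fusion or substantial loss, and 3 is an absent bundle or scar. Add "unscorable", and score inner and outer cells separately.

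3. By April, make one page per grade with three or four annotated examples, including borderline and average-quality images. Add pages for normal variation and preparation artifacts, such as cracks and charging.

4. Make a sheet with columns for scorer, coded image, cell type, position, grade and notes. Record plate bulges separately from the bundle grade.

5. In May, have two experienced colleagues score 30 fresh images blind, then try a novice. Rewrite definitions until weighted kappa reaches about 0.7, merging grades 1 and 2 if they stay confused.

Keep those 30 images as the students' qualifying test, and repeat it midsummer to catch drift.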